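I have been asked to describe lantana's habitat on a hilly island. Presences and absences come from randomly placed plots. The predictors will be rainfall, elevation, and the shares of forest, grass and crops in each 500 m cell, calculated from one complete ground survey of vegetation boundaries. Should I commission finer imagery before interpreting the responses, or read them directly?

Roadside collecting bias is the customary worry, but random plots dispose of it.

Continuous class values do remind me that a number can respond to something besides its target and so invent a relationship. Enlarged brain ventricles possibly link spinal fluid proteins to MRI readings this way, by affecting both measurements. In consensus land cover, the intruder is disagreement among merged maps, which spreads scores thinly and can make a plant seem to avoid everything.

That requires several maps to have been merged. Mine come from a single ground survey, so 40% forest means that forest occupies 40% of the cell.

I will read the responses directly. Mapping maximum class values to expose disagreement belongs with consensus layers, and here a low maximum just means mixed vegetation. I will fit the model, plot each response with its interval, and report associations with cover.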